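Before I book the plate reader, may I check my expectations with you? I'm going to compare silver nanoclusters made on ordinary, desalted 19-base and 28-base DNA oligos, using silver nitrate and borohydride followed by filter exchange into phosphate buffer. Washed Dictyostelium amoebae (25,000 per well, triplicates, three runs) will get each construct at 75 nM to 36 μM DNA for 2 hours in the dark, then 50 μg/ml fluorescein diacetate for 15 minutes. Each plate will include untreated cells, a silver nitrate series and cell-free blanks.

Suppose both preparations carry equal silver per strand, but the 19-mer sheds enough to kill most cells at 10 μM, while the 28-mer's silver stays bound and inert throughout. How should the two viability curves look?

The first thing to consider is whether the DNA could hurt the amoebae and be mistaken for silver toxicity. At 36 μM, the 28-mer contributes about 1 mM nucleotide and could bind some divalent cations. However, Dictyostelium tolerates hours in plain phosphate buffer and routinely digests bacterial DNA. Filter exchange should also remove small synthesis residues, borate and nitrate. The carrier would have to kill an appreciable fraction within two hours to matter, which is unlikely for short, unmodified oligos.

The clusters could also affect the optics without being toxic. Your blanks, if they contain matching construct and dye, will correct for cluster fluorescence and cell-free dye hydrolysis, but not for absorption of fluorescein's excitation or emitted light. Assuming an extinction coefficient of roughly 10,000 per molar per centimetre and a 3 mm path, absorbance would be about 0.03 at 10 μM and 0.1 at 36 μM. That could trim the top dose by roughly 10–20%, but would not resemble the death of most cells. If your stocks are strongly coloured, adding fluorescein to the construct blanks will give you the correction.

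You should therefore see two clearly separated curves. The 19-mer should start near 100% of untreated signal at 75 nM, fall below half by 10 μM, and approach the floor of your silver nitrate series at 36 μM. The 28-mer should stay near 100% throughout, perhaps with a slight optical dip at the top. I would go ahead and book the reader.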